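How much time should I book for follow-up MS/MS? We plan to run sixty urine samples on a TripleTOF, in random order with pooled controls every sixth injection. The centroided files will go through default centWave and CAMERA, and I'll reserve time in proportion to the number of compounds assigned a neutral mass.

Drift is the usual worry, but your randomisation and pooled controls already address it. I'd look instead at basing a count on only those candidates that clear a preset standard. Real but less conspicuous cases drop out, so the count runs low. Someone who lists only perfect matches to an antibody's advertised motif likewise undercounts the phosphorylation sites it detects, because partial matches bind too.

Your standard is centWave's prefilter of three scans at intensity 100, and the overlooked cases are faint adducts and fragments. A protonated ion left alone gets no mass from CAMERA, so you would book too little time.

The default can strip most of these partners from centroided TripleTOF data while the protonated peaks look fine. Before booking, process a pooled control with `prefilter = c(0, 0)` and group by retention time, keeping any peak-shape cutoff lenient. Check that known metabolites, including weak and early ones, retain the partners visible in their raw spectra. Base the booking on that count, with room for unannotated features as tentative [M+H]+ candidates.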